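A vaccine protein's sharp gel band can smear within a day at body temperature once it is mixed with carbomer-lecithin adjuvant, an immune stimulant. Antibodies soon stop recognising it, although it keeps well in buffer. The cause is unknown.

A fragile drug metabolite can likewise vanish during lengthy plasma preparation. It probably turns into another metabolite that retains its radioactive tag, so the results look normal. Both samples change before anyone measures them.

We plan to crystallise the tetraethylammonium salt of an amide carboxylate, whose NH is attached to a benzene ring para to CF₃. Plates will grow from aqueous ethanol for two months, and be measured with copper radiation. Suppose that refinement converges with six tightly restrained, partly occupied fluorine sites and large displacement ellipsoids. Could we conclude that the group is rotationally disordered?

The interpretation assumes that a compound survives prolonged standing. Whenever a reaction remains possible, delay leaves less starting material and more product.

| Part | Vaccine | Plasma | Crystal |
|---|---|---|---|
| Wait | Warm incubation | Long preparation | Slow growth |
| At risk | Intact protein | Fragile metabolite | CF₃ compound |
| False comfort | Stability in buffer | Recovered radioactivity | Converged fit |

Restraints can hold atoms where none belong, so a chemical change could be reported as rotation.

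The relevant chemical fact is that aryl CF₃ can turn into COOH over weeks in aqueous ethanol. This is known from one related urea salt, so for the amide it is a suspicion to test before concluding anything. Omit the terminal atoms and see whether the difference map shows two peaks around a planar carbon, at about 1.21 and 1.31 Å for an acid or 1.25 Å each for a carboxylate. Then search mass spectra of the mother liquor and, separately, washed crystals for a species 23.998 Da below the parent. Accept disorder only if the crystals have the parent's mass and the density supports fluorine.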